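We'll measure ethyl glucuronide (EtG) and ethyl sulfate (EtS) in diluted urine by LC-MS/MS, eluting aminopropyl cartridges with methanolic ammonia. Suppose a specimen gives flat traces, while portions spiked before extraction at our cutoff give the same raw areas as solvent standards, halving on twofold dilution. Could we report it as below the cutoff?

You're judging a biological extract against clean solutions, which fails if something in the extract mutes the response. Nanopore library preparation reportedly suffers this way when too much extraction buffer accompanies the DNA.

With meconium, your eluent brings interferences that probably hide weak positives. There, one elutes EtS with ammonia in acetonitrile, washes with 1% formic acid in methanol, and elutes EtG at 3%.

But anything hiding native analyte would also diminish the same compound added to that specimen. Your additions would have survived the whole procedure with full, proportional signals, so native analyte at the cutoff would have been visible too. Keep your elution and report the specimen as below the cutoff.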